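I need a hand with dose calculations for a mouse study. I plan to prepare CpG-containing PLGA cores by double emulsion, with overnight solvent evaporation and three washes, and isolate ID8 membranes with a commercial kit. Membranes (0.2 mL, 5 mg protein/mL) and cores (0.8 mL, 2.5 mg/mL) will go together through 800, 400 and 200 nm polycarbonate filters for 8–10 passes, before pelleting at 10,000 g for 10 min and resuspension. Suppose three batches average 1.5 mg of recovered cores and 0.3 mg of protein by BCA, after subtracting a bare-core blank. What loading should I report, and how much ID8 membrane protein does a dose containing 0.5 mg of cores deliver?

I'll check the mass balance first. The inputs are 1 mg of membrane protein and 2 mg of cores, so recovering 0.3 mg and 1.5 mg means yields of 30% and 75%. The dose must come from these recovered amounts, since the feed ratio would overstate it 2.5-fold. The bare-core blank handles the polymer's BCA background, and the membranes are the only protein source described.

Could extrusion and pelleting strip or degrade proteins? Some loosely attached ones will be lost, but these steps are mild, and integral proteins travel with their bilayer. More importantly, BCA is measured after those losses and responds similarly to intact and clipped proteins. Composition would have to shift drastically to move the total appreciably, so I don't see this changing the calculation.

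I also wonder whether free membrane pellets alongside the cores. Extruded, water-filled vesicles sediment roughly ten times more slowly than solid PLGA of the same size, so most should stay in the supernatant, although some will come down. A single membrane coat on cores of 150–200 nm would hold very roughly 0.1–0.15 mg of protein per mg, which is the same order as the measurement. Carryover could affect a claim that all the protein is core-bound, which a membrane-only extrusion and spin would check. It would not alter the dose, because that protein is both assayed and injected.

I would report 0.20 mg of recovered membrane protein per mg of cores (200 µg/mg), equivalent to 16.7% of the combined core and protein mass, with 30% protein recovery. A well-resuspended dose containing 0.5 mg of cores delivers about 100 µg of ID8 membrane protein, and each batch provides three such doses before handling losses.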